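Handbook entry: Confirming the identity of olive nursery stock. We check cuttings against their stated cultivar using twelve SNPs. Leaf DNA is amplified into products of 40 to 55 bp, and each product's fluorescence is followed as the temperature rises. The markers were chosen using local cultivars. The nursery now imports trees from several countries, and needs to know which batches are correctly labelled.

Complete these steps before trusting automatic calls on new material.

1. Align available cultivar sequences and check every base under both primers. Even a 5' mismatch can make one allele amplify late, so a heterozygous tree may look homozygous and be rejected wrongly.
2. Run about 24 diverse trees and view normalised and derivative plots. Each marker should give only one heterozygote shape. A second, especially one nearing a homozygote, is the main warning.
3. Repeat unusual samples to rule out loading errors, and hold any that stay unusual.
4. Sequence about 500 bp around the SNP from an unusual heterozygote, a typical one and a homozygote. Use external primers, because the assay's own primers overwrite the evidence.
5. Retire markers with variable primer sites, since their calls are unreliable. Type an indispensable SNP by sequencing, or reposition the primer and revalidate.
6. Replicate retained assays and sequence members of every curve group, including homozygotes, because total loss of one allele looks normal.

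Evidence for the 5' effect is limited, and some such mismatches will be harmless. Comparing curves with sequence shows what happens in our stock.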